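A figure describing a mixture understates whatever happens in only one part.

Thawing cartilage microtissues straight into serum-free medium can kill their surface cells, probably through an abrupt fall in the osmotic pressure from proteins. The living interior holds most cells, so overall viability stays high.

Drug nanocrystal suspensions can grow large needles, probably fed by dissolving fine particles. Average size barely moves, because light scattering describes the abundant small particles and sparse needles can escape sampling.

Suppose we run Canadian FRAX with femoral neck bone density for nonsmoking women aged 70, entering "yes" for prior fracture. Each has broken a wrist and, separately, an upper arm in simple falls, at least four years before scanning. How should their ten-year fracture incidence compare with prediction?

One answer covers unlike histories, so milder ones dilute the graver.

| Summary | Majority | Obscured part |
|---|---|---|
| Viability | Interior | Surface |
| Mean size | Nanocrystals | Needles |
| "Yes" | Most single fractures | Vertebral or multiple fractures |

Expect more fractures than predicted, leaving some women wrongly classed below treatment thresholds.

The corrections are empirical, from one registry. For fractures over two years old, multiply major osteoporotic fracture probability by 1.3 after a clinical vertebral fracture or at least two fractures, and hip probability by 1.7 after at least two. Leave a lone hip fracture unadjusted. These women need both multipliers, although the excess after exactly two fractures may be smaller.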